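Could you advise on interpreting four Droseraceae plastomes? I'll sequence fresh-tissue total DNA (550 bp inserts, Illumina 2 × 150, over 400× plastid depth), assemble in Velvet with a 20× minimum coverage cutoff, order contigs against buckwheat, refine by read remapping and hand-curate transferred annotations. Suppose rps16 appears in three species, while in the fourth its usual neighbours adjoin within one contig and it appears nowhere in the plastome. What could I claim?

My first question is whether Velvet could have dropped a gene that was really there. At 400× depth, a 20× cutoff leaves a twentyfold margin. Velvet counts k-mer coverage, so the real margin is roughly seven- to fifteenfold for typical k values. An AT-rich stretch might occasionally dip that far, but this would normally break the contig, whereas here the neighbours join.

Could that join be false? With its intron, rps16 spans roughly 1.1 kb, twice the insert length, so ordinary pairs could not bridge the flanks if it still lay between them. A true junction should have hundreds of crossing reads and normally spaced pairs. A false one would show clipped reads, a coverage dip or Ns on remapping. Ordering against buckwheat cannot create an adjacency inside a contig.

I also wonder about relocation, since Droseraceae plastomes are rearranged. But a copy elsewhere in the plastome would also have about 400× depth and should assemble. Searching the raw reads with the other three species' rps16 sequences would cheaply confirm this, with nuclear copies expected at far lower depth.

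So I would claim that rps16 has been lost from the fourth species' plastome, most simply by deletion in that lineage, and show the junction coverage as support. I would not extend that to loss of the protein or transfer of the gene to the nucleus, because a nuclear-encoded RPS16 of mitochondrial origin already supplies plastids in many plants.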